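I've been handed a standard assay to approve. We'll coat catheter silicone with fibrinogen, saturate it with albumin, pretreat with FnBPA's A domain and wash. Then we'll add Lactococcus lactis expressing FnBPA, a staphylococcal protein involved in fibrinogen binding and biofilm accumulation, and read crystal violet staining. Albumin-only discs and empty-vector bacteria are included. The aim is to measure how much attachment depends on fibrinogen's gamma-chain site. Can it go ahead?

Background sticking to silicone comes to mind first, but the albumin-only discs and empty-vector cells will measure that.

I'm less comfortable that the blocker is part of a protein that makes cells cohere, and that my test cells are covered in the same protein. If it pairs with itself, every site it fills could become another place to attach.

The A domain might sit on fibrinogen and hold lactococci by their FnBPA. Staining would stay high, and I'd underrate the gamma-chain site. Its relative FnBPB can give unchanged counts plus clumps when its own domain is used on corneocytes, even without added zinc, possibly for this reason. I don't know that FnBPA does so on silicone, but a dye reading would never tell me.

I'll revise the plan so that the main blocker is ClfA's binding domain, which recognises the same gamma-chain site. Buffer, the FnBPA domain and a nonbinding variant will run beside it, with proteins initially at 6 µM for 40 minutes. I'll image the discs before staining, and record total cells and the fraction clumped. To check for bridging, I'll also immobilise the FnBPA domain alone and ask whether it retains FnBPA-expressing cells but not empty-vector ones.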